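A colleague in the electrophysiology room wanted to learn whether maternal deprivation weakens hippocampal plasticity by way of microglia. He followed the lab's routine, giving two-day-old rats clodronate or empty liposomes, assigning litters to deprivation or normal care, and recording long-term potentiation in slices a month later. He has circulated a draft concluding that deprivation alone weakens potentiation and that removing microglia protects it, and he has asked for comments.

The word "alone" goes beyond these recordings. Every slice came from an injected pup, and even drug-free liposomes can disturb newborn microglia. Clodronate might be blocking damage that requires deprivation plus that disturbance. Although speculative, this cannot be excluded without saline and uninjected rats from both care conditions. He should repeat the experiment with them included, compute deprived minus normal potentiation per treatment and sex, and compare those differences with confidence intervals. His conclusion needs a similar deficit across all three controls. Meanwhile, he should restrict it to liposome-injected animals.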